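Am I too quick to name peaks?

I read that the magnetic resonance peak called myo-inositol in brain is probably mainly glycine in mouse lumbar cord. The two resonate so close together that the peak's area cannot apportion them.

Likewise, certain shoulders on ribosome gradients suggest splitting by the protein ZNF598, yet appear in drug-treated cells without it. Stalled initiation complexes may sediment there too, though that's unproven.

In both, one location may have two occupants.

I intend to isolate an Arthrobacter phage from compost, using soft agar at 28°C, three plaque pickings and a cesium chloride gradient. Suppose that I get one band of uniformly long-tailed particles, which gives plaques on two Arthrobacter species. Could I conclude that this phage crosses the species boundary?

I'd be inferring identity from position and form, which merge anything that matches in both. My band stands for the peak, and a second phage for the glycine. I could credit one phage with a second species that only its companion infects.

Among cyanophages, two different genomes in look-alike particles can outlast three pickings and banding, recurring together in single plaques. The cause is unknown and the evidence slight, so for compost phages I can only suspect it.

I'll say that the stock infects both species. Then I'll sequence its nuclease-treated particles and assemble de novo, examining every viral contig. Several genomes would call for specific PCR on fresh plaque lysates, and quantitative PCR to learn which multiplies on each species.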